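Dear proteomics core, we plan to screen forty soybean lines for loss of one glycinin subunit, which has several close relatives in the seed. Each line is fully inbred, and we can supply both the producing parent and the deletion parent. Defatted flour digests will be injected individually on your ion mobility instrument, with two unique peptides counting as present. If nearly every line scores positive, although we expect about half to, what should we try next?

Most breeders would first suspect heterozygous seed, but that can't explain so many positives in fully inbred lines.

I would look at how little evidence earns a yes. When a small, fixed number of detections settles a call, any background reaching that number makes negatives indistinguishable from positives. In families of similar proteins, samples without a gene can return several peptides supposedly unique to it. Carryover and misassignment from relatives are candidate explanations, though neither is proven. Your null seeds will be full of other glycinins and will share a column with producers, so I suspect that you could throw away good null lines. I can't say how much background this material gives on our instrument, and the deletion parent should tell us.

We would run both parents among the lines and retain only peptides exclusive to your subunit. Every residue those peptides cover in at least one sample goes into the denominator for a recalculated coverage, since the exported figure usually includes shared peptides. We would then plot that coverage against the mean abundance of the same non-overlapping peptides in every line, checking that another abundant glycinin stays steady.

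Please don't switch to tandem mass tags to improve coverage, as pooling can give nulls nearly all the peptides too. In separate runs, producers should be strong along the whole region. If a faint, patchy group forms around the deletion parent, score it as probably absent, leave intermediates open, and sequence a few lines from each group.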